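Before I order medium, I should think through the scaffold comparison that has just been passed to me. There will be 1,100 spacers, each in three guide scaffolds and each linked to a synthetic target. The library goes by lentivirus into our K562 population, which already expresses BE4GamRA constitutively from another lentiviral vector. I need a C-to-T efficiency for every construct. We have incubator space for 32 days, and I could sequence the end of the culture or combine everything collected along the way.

Both options would give weight to my worst samples. In these cells, mean editing drops and replicates diverge from about three weeks after library infection, and this happens even when coverage is kept up. Day 32 lies well inside that period. Combining everything would mix those reads with the good ones.

I must not reason that an irreversible edit means an ever-rising percentage. The percentage also reflects which cells leave descendants, and a large culture is still subject to selection. Perhaps the editor is toxic, or perhaps subclones that barely express it expand for unrelated reasons. I can pick the right days without settling that.

At the bench, I will do two separate infections and never split either below its starting coverage. I will bank a pellet from each every three or four days, with days 10, 14 and 17 fixed in the calendar.

Once the pellets are sequenced, I want three comparisons: mean editing over time, correlation between replicates at target positions 4–8, and correlation between harvest days. These define the stable window, which should be about days 10–17. Any later harvest with lower editing or poorer agreement stays out, however many reads it offers. That choice is what most protects a modest scaffold difference from being lost in noise.

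For the counts, I will discard guides with under 100 reads in any sample being used. I will then add up each guide's edited reads and total reads across the window, keeping the infections apart. Three harvests from a flask still amount to one replicate, so I will correlate the two pooled infections before merging them. About 0.9 is what I expect. The final efficiency is edited reads over total reads, summed across both.

I will order medium for two cultures, reserve sequencing for the time course, and base the scaffold comparison on pooled days 10, 14 and 17.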